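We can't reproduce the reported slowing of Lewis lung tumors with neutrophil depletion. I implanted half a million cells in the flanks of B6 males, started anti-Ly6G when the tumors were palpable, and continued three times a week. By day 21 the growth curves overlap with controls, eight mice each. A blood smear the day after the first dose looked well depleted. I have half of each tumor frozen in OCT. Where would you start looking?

I'd start by checking whether the tumors were still depleted at day 21. A smear after the first dose only shows that depletion began, and neutrophils commonly return within about a week in B6 mice given rat 1A8. These are the causes I'd consider, likeliest first.

1. Depletion faded or never reached the tumor. Lewis lung tumors drive granulopoiesis, rat 1A8 clears cells inefficiently, and mice develop anti-rat antibodies. Pilot murinized IgG2a 1A8 at 100 to 200 micrograms three times weekly, or daily rat 1A8 at 25 micrograms with 50 micrograms of anti-rat kappa (MAR 18.5) every other day. Either still needs verifying.

2. The timing or model differs from the report. Neutrophils may matter most during establishment, and half a million cells can grow fast enough to hide a modest effect. Match their cell dose, sex, site and schedule, and consider an arm starting the day before implantation. Check whether they used anti-Gr-1, which also depletes monocytes.

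3. The effect is small or absent with your subline. Eight mice per group can miss a modest difference, so size the repeat from your observed variance.

Your OCT blocks offer the quickest answer. Stain both groups for S100A9, with MPO or an adjacent H&E to confirm, since some monocytic cells also stain. Avoid relying on Ly6G, because the injected antibody masks it, and avoid anti-rat secondaries, which can detect that antibody. Count viable tumor and margin separately from necrotic areas.

Plentiful neutrophils in treated tumors would mean the hypothesis hasn't been tested yet. If they're scarce, move on to timing and model differences.

Before a full repeat, follow three or four tumor-bearing mice per regimen with weekly blood counts just before dosing, gating CD11b+, CD115-negative, Ly6C-intermediate cells and confirming with intracellular Ly6G. Compare absolute monocyte counts in blood and endpoint tumors with isotype controls too, since murinized 1A8 can raise monocytes, which might mask an effect of losing neutrophils. If they rise, switch to a regimen that you've checked leaves them unchanged. If depletion won't hold, use a CXCR2 antagonist to limit recruitment instead.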